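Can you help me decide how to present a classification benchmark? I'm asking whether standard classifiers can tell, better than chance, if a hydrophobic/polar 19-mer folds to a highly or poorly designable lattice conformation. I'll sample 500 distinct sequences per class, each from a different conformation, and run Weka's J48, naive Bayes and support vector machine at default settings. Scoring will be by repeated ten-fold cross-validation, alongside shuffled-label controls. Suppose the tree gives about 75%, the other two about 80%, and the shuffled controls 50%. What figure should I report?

Cross-validation scores each classifier on sequences it hasn't trained on, and using one sequence per conformation prevents it from simply recognising folds. Default settings might be suboptimal, but that would cost accuracy, and they cannot manufacture a 25–30 point lead on held-out data. Tuning could raise the scores without changing your answer.

Report all three: about 75% for J48 and 80% for naive Bayes and the support vector machine, against 50% with shuffled labels. With 1,000 sequences, each has a rough 95% uncertainty of three percentage points. Give the Weka version and cross-validation scheme. Your headline can be that standard, untuned classifiers distinguish the classes with 75–80% accuracy, well above chance.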